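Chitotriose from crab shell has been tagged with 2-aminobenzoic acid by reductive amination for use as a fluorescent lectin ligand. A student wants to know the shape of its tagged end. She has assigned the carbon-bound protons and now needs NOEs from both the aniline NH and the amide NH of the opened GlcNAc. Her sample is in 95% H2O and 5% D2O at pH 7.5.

**Should she record the NOESY on the sample as it stands?**

She should first collect 1D spectra from pH 6 to about 10 at the NOESY temperature, closely spaced above 8.5, and pick the point where the weaker linker NH is best. Her leading candidate is pH 9.4. That value is borrowed from a single hyaluronan derivative, so her own titration must decide.

**Why search so high when generic rates favor pH 7.5 to 8?**

Protonation probably drives aniline exchange even in weak base, and the sugar amide can outlast generic predictions. The two rates are equal at pH = [pKw + log10(kA/kB)]/2, with kA for acid catalysis at the aniline and kB for base catalysis at the amide. Misjudging each tenfold can displace the answer by one unit.

**How can she tell whether the result applies near neutrality?**

She should compare proton and carbon assignments at the selected pH with those at pH 6. Nearly identical shifts support a shared conformation. Clear differences warn that her model may represent only the alkaline form.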